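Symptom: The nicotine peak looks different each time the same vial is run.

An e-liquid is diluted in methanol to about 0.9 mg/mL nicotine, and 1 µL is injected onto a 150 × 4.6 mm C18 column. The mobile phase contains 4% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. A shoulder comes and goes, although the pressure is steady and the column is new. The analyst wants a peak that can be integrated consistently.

Such traces can arise when a methanolic sample enters a column where retention relies on a scarce chaotropic counterion, here hexafluorophosphate. The mechanism is unsettled, but it can happen below 0.1% of the void volume, so ordinary injection limits give false reassurance.

Remake the aqueous component with 20 mM salt, equilibrate, and dilute the e-liquid in mobile phase. If you must keep both the low salt and the methanol, inject 0.5 µL. Confirm the cure by superimposing about six runs at your highest concentration and comparing shoulders, widths and tailing.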